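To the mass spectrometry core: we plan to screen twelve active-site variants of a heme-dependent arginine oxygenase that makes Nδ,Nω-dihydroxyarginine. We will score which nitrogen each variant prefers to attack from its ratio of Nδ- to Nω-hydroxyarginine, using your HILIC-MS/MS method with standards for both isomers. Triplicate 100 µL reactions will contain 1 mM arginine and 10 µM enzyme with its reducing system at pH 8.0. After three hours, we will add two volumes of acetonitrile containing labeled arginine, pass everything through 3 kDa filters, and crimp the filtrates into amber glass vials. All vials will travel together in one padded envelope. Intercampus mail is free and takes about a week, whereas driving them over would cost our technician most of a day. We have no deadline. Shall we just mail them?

Your score will reflect how much of each isomer is left at injection, so a variant that made less of one will look just like a sample that lost it on the way. The question is whether anything can change that ratio during a week at uncontrolled temperature.

Continued turnover would do it, since the enzyme can carry monohydroxylated product on to the dihydroxy compound. But two volumes of acetonitrile followed by a 3 kDa filter should stop and remove the enzyme, so I can let that go. Amber glass deals with light, crimping and padding deal with leaks and breakage, and slight evaporation would concentrate both isomers equally.

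The products themselves concern me more. Hydroxyguanidines are susceptible to oxidation and decomposition, particularly away from acidic conditions. Your filtrates come from a pH 8.0 reaction, have not been acidified, and will presumably sit under air. The filter also passes small reductants, trace iron and any peroxide formed by uncoupled turnover. One isomer carries its hydroxyl on the internal, alkylated nitrogen and the other on a terminal nitrogen, so you have no basis for assuming that they decay at the same rate.

Does sending everything together cancel that? It equalizes the temperature history, but unequal decay would shift all the ratios and could reverse an apparent preference while leaving the triplicates in close agreement. Variants may also generate different amounts of peroxide, putting even their ranking at risk. Labeled arginine lacks the reactive hydroxyl group and would not track the loss, and fresh standards at the core would calibrate the instrument without revealing what happened in transit.

I can't say that the ratio would drift appreciably, only that the risk is chemically credible and your data would not expose it. With no deadline you could validate mailing using spiked filtrates, but doing that across variants, with cold comparators and extra instrument time, would probably cost more than the day it saves.

I am fairly confident that you should drive them over. Freeze the filtrates promptly and carry them on dry ice, and arrange for them to be thawed only shortly before injection.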